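Anyone studying senescence would assume that when the blue stain disappears, the senescent cells have gone. Yet I read that a day of bafilomycin can leave them unstained a week later, though still enlarged and apparently arrested, probably because it disables the lysosomal enzyme that makes the colour. My note in the margin: a drug can reach the means of detection as well as the thing detected.

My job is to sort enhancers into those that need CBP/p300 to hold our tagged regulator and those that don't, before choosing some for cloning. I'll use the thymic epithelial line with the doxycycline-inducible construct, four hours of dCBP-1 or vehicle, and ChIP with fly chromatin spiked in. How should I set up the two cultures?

The treated cells must manufacture the very thing I detect, so the drug has a second route to my signal. The transgene corresponds to the staining enzyme, and binding to senescence. That comparison can't give me the direction, and I'd have guessed wrongly: even brief CBP/p300 degradation can raise transgene expression, though the evidence comes from one line. Extra protein could conceal weaker binding, and I'd file dependent enhancers as independent. The fly chromatin corrects for recovery, and leaves this untouched.

The senescence people can change markers, but I need this protein, so I must control its amount. I'll quantify nuclear tagged protein by immunoblot in both arms on the exact ChIP schedule. If levels differ, I'll titrate doxycycline in the degrader arm until it matches vehicle. I'll sort enhancers only from ChIP at those doses, with matching and depletion confirmed in the same batch.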